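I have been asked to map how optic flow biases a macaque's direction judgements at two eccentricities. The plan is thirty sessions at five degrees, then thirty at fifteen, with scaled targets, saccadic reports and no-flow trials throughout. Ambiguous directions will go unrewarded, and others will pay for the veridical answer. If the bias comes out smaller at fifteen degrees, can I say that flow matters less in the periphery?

The two measurements come at different stages of learning, and throughout that learning it pays to be rid of the bias. A subject that keeps losing reward in one direction moves its criterion, so whichever condition comes later tends to look weaker.

Withholding juice on ambiguous directions sounds impartial, but flow also tips some of the other trials into error, mainly on one side. Thirty sessions is ample time to learn a counterweight for each flow direction. If that carries over or keeps growing, the peripheral bias will be underestimated more, and I could mistake training history for a property of the visual field.

Mixing eccentricities would remove the order problem but leave both biases eroding, so I will also make rewards track the percept. With no-flow performance trained to be unbiased and its shift fixed at zero, I will jointly estimate a perceptual shift for each flow condition and one decision bias for them all. Between sessions I will regress the shifts on eccentricity to set priors, including daily variation in their widths. Each session's reward boundaries will start at the prior means and, once all conditions have appeared, follow the posterior mean shifts after every trial, without the decision bias added.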